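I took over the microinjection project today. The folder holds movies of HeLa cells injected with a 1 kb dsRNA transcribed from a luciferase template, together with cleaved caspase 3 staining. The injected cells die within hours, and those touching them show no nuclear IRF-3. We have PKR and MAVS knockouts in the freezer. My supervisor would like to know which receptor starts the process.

Those two knockouts would only let me find cytosolic answers. I know where the needle went, but silent neighbours cannot tell me whether endosomes in the injected cell are signalling.

So I also need TRIF and PKR/TRIF knockouts, followed cell by cell beside wild type from hour 3 to hour 24. I expect partial and full protection, respectively. I will also inject after six hours of either 20 µM chloroquine or 20 mM ammonium chloride, checking through G3BP1 and TIAR granules that PKR still responds.

Could I just add RNA to the medium instead? That would mislead me, because cFLIP holds caspase 8 back until PKR cuts off cFLIP synthesis. I must give 5 µg/ml external poly I:C and 10 nM coumermycin, singly and jointly, to PKR knockouts carrying gyrase B–PKR. If the jointly treated surviving fraction falls below the other two multiplied together, and only with TRIF present, that points to cooperation.

Blots for cFLIP and a TLR3 deletion come next. For now, I can claim only that cytoplasmic delivery causes apoptosis.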